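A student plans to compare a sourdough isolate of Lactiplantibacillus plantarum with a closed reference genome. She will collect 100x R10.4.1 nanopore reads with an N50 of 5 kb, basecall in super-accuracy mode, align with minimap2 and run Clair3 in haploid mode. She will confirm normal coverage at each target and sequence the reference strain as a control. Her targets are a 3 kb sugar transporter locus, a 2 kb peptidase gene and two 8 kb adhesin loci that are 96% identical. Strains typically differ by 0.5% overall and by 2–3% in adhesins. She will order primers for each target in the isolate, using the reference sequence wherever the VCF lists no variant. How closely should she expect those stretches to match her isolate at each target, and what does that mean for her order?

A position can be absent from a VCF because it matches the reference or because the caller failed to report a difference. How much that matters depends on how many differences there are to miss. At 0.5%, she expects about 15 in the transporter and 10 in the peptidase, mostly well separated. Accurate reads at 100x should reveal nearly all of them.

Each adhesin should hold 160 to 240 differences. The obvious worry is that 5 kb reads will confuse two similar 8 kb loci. Could that hide a real difference? The reference copies differ by only 4%, and her isolate departs from each by nearly as much. Wherever its changes make one copy resemble the other, a read lacking unique flanking sequence may fit the wrong locus better. The pileup would then mix true and reference bases, and a haploid caller, forced to choose one, might report nothing. Reads can move in both directions, so depth could stay normal. The reference strain would also pass, since its reads fit their own copies.

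She can order the transporter and peptidase primers as planned, expecting essentially exact matches. Most uncalled adhesin sequence probably matches too, but it may hide SNPs, and one near a primer's 3′ end could spoil the reaction. She should hold those primers until she has built a consensus for each copy from reads extending well into its unique flanks. Once those reads agree at the chosen sites, she can order from the isolate's own sequence, with 3′ ends that distinguish the copies.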